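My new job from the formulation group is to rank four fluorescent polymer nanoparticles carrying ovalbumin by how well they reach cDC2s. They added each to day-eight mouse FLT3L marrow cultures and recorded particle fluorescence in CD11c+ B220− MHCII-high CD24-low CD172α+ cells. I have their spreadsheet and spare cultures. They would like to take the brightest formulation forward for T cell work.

I cannot rank delivery until I know which cells hold the particles. Half or more of that gate may be CD115+ CX3CR1+ DC precursors, which capture protein and beads avidly yet prime poorly. The brightest formulation could simply be the one precursors prefer. I do not know how they handle these polymers, so I will measure it.

I will repeat the exposure at 37°C and 4°C, adding CD115, CX3CR1 and CD83 to the panel and staining on ice to preserve CD115. Within the old gate, fluorescence-minus-one controls will define double-negative cDC2s and double-positive precursors. My ranking will use the double negatives, split by CD83 into immature and mature cells, even if their signal is modest.

I also need subset frequencies for every formulation. Stimuli such as LPS deplete precursors overnight, so in longer exposures a stimulatory particle could shift the average through composition alone.

Finally, I will sort the subsets and titrate them against naive OT-II cells. Until then, the spreadsheet column should read "cDC2-gated cells".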